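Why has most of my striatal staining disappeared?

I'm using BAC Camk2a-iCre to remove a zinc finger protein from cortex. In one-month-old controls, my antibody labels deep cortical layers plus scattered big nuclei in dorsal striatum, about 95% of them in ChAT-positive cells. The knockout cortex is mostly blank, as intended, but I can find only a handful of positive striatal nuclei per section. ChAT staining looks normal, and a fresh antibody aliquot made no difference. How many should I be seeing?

Best answer: Probably only a tenth to a quarter of the control number. BAC Camk2a-iCre hits about 80% of striatal cholinergic interneurons, so you have very likely deleted your gene in them.

The "projection neurons only" label is unreliable. Striatal interneurons can contain Camk2a transcripts, and even brief or ectopic Cre expression leaves a permanent deletion, whatever adult CaMKIIα staining shows. At under 2% of striatal neurons, cholinergic cells are also easy to miss among recombined spiny neurons.

Here is how to confirm it.

1. Verify the stock you have. Other Camk2a drivers may behave differently.
2. Use your control co-stain to calculate f, the fraction of protein-positive cells with ChAT. Yours is 0.95. Score the reverse too, to learn how many ChAT cells normally express the protein.
3. Breed the driver to a Cre reporter and determine r, the fraction of ChAT cells that light up.
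4. Calculate the fraction remaining as 1 − f × r. Using 0.8 provisionally gives 1 − 0.95 × 0.8 = 0.24. This assumes that the other positive cells escape and leftover protein is gone.
5. Count positive nuclei per square millimeter at matched levels in knockouts and Cre-negative littermates. An easily recombined allele may approach 90% loss, while a stubborn one will lose less. The ballpark comes from sparse evidence, so trust your counts.
6. Quantify ChAT cells independently. Unchanged density means the neurons survived deletion. A drop suggests death or reduced marker expression.

If this holds, you can't call a phenotype cortical without something more selective, such as viral Cre in cortex. If you try ChAT-Cre for the converse experiment, check your protein in basal forebrain cholinergic neurons, which it also targets. Expression there means you need a local manipulation or rescue to implicate the striatum.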